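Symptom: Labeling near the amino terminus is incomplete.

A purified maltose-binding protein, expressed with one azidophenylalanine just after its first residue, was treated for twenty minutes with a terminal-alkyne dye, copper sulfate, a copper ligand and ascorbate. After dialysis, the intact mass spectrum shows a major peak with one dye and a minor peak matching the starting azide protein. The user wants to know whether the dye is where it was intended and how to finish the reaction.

Action: Accept the site assignment and complete the reaction. One added label is ambiguous when a reagent, such as a 2-pyridinecarboxaldehyde, merely prefers the N-terminus over other native groups. That situation warrants screening several reagents per protein. Here the single encoded azide fixes the position, and copper-catalyzed cycloaddition makes a stable triazole, so such a screen is unnecessary. Repeat the treatment for about an hour with fresh ascorbate, copper, ligand and dye in a capped tube. Remove the small molecules, confirm that the starting peak has shrunk, and use the conjugate.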